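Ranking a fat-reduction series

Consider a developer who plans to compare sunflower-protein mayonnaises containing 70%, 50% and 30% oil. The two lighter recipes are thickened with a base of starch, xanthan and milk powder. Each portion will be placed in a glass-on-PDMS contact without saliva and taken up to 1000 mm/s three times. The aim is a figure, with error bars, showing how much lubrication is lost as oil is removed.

Friction in such mayonnaises can fall with every sweep of a single portion, and the fall is proportionally larger in reduced-fat recipes. Rejecting the opening sweep as running-in can therefore remove most of the contrast the figure is meant to show, while a grand mean weakens it. Sample breakdown and a removable surface film are both possible causes. On either account, consecutive sweeps are not independent replicates.

Replication must come from fresh portions. Three batches per recipe, with four loadings each, is a serviceable design. Use new PDMS for each batch, and clean with water and ethanol and dry between loadings. For each recipe and speed, calculate the mean and scatter of the first sweeps alone, then do likewise for the second and third.

Before combining anything, plot the 70% and 30% products by sweep number and loading order, looking for a changing gap or ranking. Sweeps may be averaged, with each loading counted once, if they agree within replicate scatter for all three recipes. If drift recurs with every loading, draw the figure as three panels, one per sweep.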